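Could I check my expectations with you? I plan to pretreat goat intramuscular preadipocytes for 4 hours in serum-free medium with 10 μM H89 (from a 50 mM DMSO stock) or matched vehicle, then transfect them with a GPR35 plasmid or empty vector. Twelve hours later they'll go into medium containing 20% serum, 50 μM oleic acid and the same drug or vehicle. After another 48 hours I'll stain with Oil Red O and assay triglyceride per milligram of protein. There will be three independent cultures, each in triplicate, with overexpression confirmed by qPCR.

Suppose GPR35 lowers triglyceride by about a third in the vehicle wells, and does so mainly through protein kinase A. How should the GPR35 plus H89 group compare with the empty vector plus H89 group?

Let's draw the logic first. If GPR35 lowers triglyceride through PKA, blocking PKA should remove most of its effect. Now suppose we see that result, every control looks fine, and our conclusion is wrong. What could we have missed?

One possibility is that H89 damages the cells so badly that neither group stores lipid. That would take substantial injury, which should show as detachment, reduced protein per well and poor droplet formation. We are using a customary dose, with only 0.02% DMSO and 20% serum during differentiation, so this is unlikely. Mild toxicity would affect both H89 groups similarly.

We might also worry that H89 reduces plasmid expression, since it is given before transfection. It would have to remove most of the functional receptor to erase the effect, which is unlikely with strong overexpression. Running the qPCR on DNase-treated RNA from both drug and vehicle wells would reveal a large drop.

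The step our controls really can't see is which kinase H89 blocks, because at 10 μM it also inhibits ROCK, S6K and others. That could shift the baseline, and we would want PKI expression before claiming PKA from the data alone. Given your premise, though, it doesn't change the prediction.

So we expect GPR35 plus H89 to be close to empty vector plus H89, in both triglyceride and Oil Red O. The one-third deficit should largely disappear, leaving perhaps roughly 0 to 10%. Both groups may differ from the vehicle baseline, so we test the plasmid-by-drug interaction.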